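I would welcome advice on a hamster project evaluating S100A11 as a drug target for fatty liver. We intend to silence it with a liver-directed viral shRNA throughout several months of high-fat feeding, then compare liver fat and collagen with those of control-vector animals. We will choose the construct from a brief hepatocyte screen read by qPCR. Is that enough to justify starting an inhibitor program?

Blot the hamster livers for S100A10 protein before committing to inhibitors. In male Pten-deficient mice, S100A11 shRNA partly depletes this relative within a month. Its transcript is unaffected and brief cultures retain the protein, so a screen like yours passes the construct anyway.

Your hamsters may lose it too. Silencing S100A10 in mice reduces diet-induced scarring and increases the number of tumors in fatty liver. An improvement in collagen could thus overstate what a selective S100A11 drug would deliver.

Measure both proteins and both transcripts in seven or eight animals per group, after one month and at termination, with antibodies that distinguish the hamster proteins. If S100A10 is down, try another equally potent shRNA, and keep it if S100A10 is spared. If the loss remains, restore S100A10 in one knockdown group and silence it alone in another. Laboratories have reached conflicting answers on how S100A10 affects liver fat, so take the direction from that last group.

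Base the inhibitor decision on the benefit that remains with S100A10 at normal levels.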